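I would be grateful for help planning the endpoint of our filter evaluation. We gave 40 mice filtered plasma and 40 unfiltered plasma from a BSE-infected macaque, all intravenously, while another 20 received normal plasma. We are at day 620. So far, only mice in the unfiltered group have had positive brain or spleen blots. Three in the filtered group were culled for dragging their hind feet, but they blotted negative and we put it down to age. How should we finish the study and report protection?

Hind-foot dragging in blot-negative plasma recipients is what concerns me. Plasma appears to favour two forms that your blots miss: prion protein (PrP) deposits seen only by spinal cord immunohistochemistry, and transmissible disease with no detectable abnormal PrP. Those three mice could be filter failures. The evidence is limited and cannot predict your filter's performance, so check as follows.

1. Keep recording limb and tail strength. Where welfare allows, follow survivors beyond about 750 days, because silent spinal deposits are a late finding. Necropsy everyone, including healthy mice and controls.

2. Make fixed cord your priority. Remove it whole with dorsal roots, fix cervical, thoracic and lumbar lengths, and freeze short pieces between them. A single level could miss segmental lesions. Divide the spleen and the brain, including brainstem, into fixed and frozen halves.

3. Continue proteinase K blots on brain and spleen, but immunostain every fixed tissue regardless. SAF-32 is a suitable antibody. Establish your pretreatment on known positive and aged negative cord.

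4. Have a blinded reader grade spongiform change and neuronal vacuolation on haematoxylin and eosin sections for each brain region and cord level. Your normal-plasma mice set the thresholds and show what age alone does.

5. Call mice with resistant PrP or specific deposits anywhere infected, tabulating spinal-only and symptom-free cases separately. Call unexplained signs or excess lesions without PrP suspected atypical disease. Reserve "no infection detected" for mice free of signs, lesions and abnormal PrP. Without cord histology, an otherwise negative mouse is indeterminate.

6. Treat your three culls as suspected for now. Look for other causes, such as tumours or injury, and bioassay frozen tissue if necessary. Negative PMCA or RT-QuIC would not rule out infection.

7. Report 1 − (filtered attack rate ÷ unfiltered attack rate), with confidence intervals, for blot-positive, all infected, and infected plus suspected mice. If protection dwindles as you widen the count, the filter may be changing how the disease presents.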